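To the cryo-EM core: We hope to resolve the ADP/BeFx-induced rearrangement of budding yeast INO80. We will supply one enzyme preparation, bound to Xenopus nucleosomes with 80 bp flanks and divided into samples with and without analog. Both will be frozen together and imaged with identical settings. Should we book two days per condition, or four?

Reply: Batch differences are the usual concern in paired datasets, but your shared preparation and handling address them.

What affects the booking is that your complex is assembled from two species. A foreign partner can shift which shapes a protein adopts, and longer observation does little for a shape that is rarely occupied. Frog histones probably keep yeast INO80 largely in its ground state. Its structures on that substrate look alike with and without analog, so even four days could buy two similar maps and a false impression that nothing moves.

Please postpone the booking until you have histones matched to your enzyme: yeast H2A, H2B and H3, with Xenopus H4 as an acceptable substitute. These nucleosomes slide about 45-fold faster at 10°C and reveal nucleotide-dependent lobe closure. Bring them for a short screening session, and we will set the collection time from the particle yield. During processing, keep good particles lacking Arp8 module density, since they may represent the activated state.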